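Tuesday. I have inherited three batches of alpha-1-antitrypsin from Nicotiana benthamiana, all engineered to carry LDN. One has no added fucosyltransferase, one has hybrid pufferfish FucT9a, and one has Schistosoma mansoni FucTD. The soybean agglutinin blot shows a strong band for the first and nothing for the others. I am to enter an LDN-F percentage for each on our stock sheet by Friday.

My difficulty is that a blank lane has two explanations. Fucose may be masking the GalNAc, or the GalNAc may be absent. In this plant, hybrid FucT9a tends to give limited LDN-F, substantial fucosylated terminal GlcNAc and some truncated glycans. FucTD gives mostly LDN-F without detectable side product. My two blank lanes could therefore hide very different mixtures. That expectation rests on one carrier, so I need to measure ours.

First I will run an anti-LDN-F blot on all three batches. Weak staining despite lost lectin binding would point to side products. Clear staining will not give me a percentage, because minor motifs can stain well.

The deciding measurement comes next. I will release glycans with PNGase A, label them with anthranilic acid, and take negative-mode mass spectra before and after digesting with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Unfucosylated antennae will come off. LDN-F and fucosylated GlcNAc will both remain, so I must distinguish them by the 203 Da of GalNAc.

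For assignments I will use m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, that puts fucosylated GlcNAc at 1657 and single LDN-F at 1860. A peak at 1714 could be LDN, two terminal GlcNAcs, or LDN-F without core fucose. I will count it only if it resists digestion.

Each share is then the product's intensity divided by total glycan intensity after digestion. Before trusting those shares, I need the control to digest completely and the batches to rank as they do on the antibody blot.

The stock sheet will list both products separately as semiquantitative estimates, with a warning that fucosylated GlcNAc could contribute to binding by fucose-recognizing receptors. I will not say whether GalNAc was never added or later removed, since neither is established. If spectra are not ready by Friday, I will give a qualitative description and no ratio.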